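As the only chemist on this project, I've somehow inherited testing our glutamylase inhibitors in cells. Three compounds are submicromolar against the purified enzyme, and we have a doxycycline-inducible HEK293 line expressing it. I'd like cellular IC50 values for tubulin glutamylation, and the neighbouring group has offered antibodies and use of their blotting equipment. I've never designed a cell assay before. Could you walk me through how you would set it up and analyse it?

I'd use a dose-response western with GT335, which detects glutamylation branch points, or polyE if your enzyme elongates chains. First run a doxycycline time course (try 0.1 to 1 µg/mL, 4 to 24 hours) and choose the earliest strong, unsaturated signal.

In 12-well plates, test eight threefold dilutions from 30 µM at constant 0.3% DMSO. Add compounds with the doxycycline, since existing glutamylation may disappear slowly. Include uninduced and induced vehicle controls, ideally an inactive analogue, and a parallel viability plate.

Lyse in hot SDS buffer and blot for glutamylation, total tubulin and enzyme, because reduced expression mimics inhibition. If your enzyme is TTLL11, locate α- and β-tubulin with their own antibodies and exclude any polyE band between them, which is probably another substrate. Normalise to tubulin, set induced to 100% and uninduced to 0%, and fit four-parameter curves to three independent experiments. Expect weaker potency in cells. If nothing works, check permeability and ATP competition.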